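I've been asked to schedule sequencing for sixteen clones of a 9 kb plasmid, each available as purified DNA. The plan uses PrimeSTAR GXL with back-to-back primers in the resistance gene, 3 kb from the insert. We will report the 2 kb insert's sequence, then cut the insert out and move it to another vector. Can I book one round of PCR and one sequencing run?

Competition from host DNA is no concern with purified plasmid. What catches my eye is that a whole circle is being read through primers that become part of the product. Oligos overwrite their binding sites, so this layout hides about 50 bases. If I needed those, I would use an inward pair spanning about 130 bp, which with GXL on a circle this size also gives the entire plasmid, with both sites copied internally.

But hidden bases matter only if the answer depends on them. Ours lie 3 kb from the insert, in a backbone we won't keep. Every base I must report will be copied from the template.

I'll keep the back-to-back pair and book one round. I'll amplify all sixteen, purify the 9 kb bands, sequence them together and compare each insert with its design.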